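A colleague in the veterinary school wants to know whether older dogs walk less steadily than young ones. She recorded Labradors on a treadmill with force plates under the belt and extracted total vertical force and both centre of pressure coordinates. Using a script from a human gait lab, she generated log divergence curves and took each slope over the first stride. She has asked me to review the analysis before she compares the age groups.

The one-stride window needs checking before those slopes are interpreted. Even in healthy humans, it samples different phases of different signals. Vertical force finishes its fast climb in about 0.5–0.75 stride, lateral centre of pressure takes about 1.5–2, and the fore-aft coordinate takes longest despite repeating each step. Those approximate, visually judged timings may not apply to dogs, but they are good reason to avoid deducing a window from footfall rhythm. An apparent age effect could reflect how much plateau each fit contains.

I recommend extending every curve, y(t), until it settles. She should subtract y(0), divide by the resulting maximum, and locate the first crossings of 0.1 and 0.9. Regressing the original y on time in strides between those points gives the exponent.

She should then view each line over its curve and repeat the age comparison with nearby thresholds, other curve lengths and speed as a covariate. If a gradual tail dominates the height, this rule does not suit her data. It has no proven reliability advantage, so her original slopes should also be reported.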